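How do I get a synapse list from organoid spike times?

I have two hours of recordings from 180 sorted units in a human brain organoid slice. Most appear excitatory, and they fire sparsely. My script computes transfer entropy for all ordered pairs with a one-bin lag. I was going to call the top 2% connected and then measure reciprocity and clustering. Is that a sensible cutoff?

Accepted answer:

Before choosing any cutoff, separate positively and negatively correlated pairs. Transfer entropy, like mutual information, rises when a spike predicts silence too. Even among excitatory cells, many high scorers can be anticorrelated, and most of those are unconnected. Dropping them can yield several times more connections at equal precision, with smaller gains from later corrections.

1. Choose the lag. If timing is precise and delays vary, scan with roughly 1 ms bins and take signs at each pair's cross-correlation peak, since real synapses can look negative elsewhere. That adjustment is untested with this pipeline, so simulate it.
2. Binarize the trains and count source and lagged target states. Multiply each score by the sign of n11·n00 − n10·n01, where 1 means firing and 0 silence.
3. Plot unsigned scores against lagged correlation, report the tail's negative fraction, and keep only positive pairs. If few are negative, expect little benefit.
4. Raise the retained scores to the power minimizing their skewness.
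5. Calculate background as the source's mean outgoing score times the target's mean incoming score, excluding that pair. Regress scores on background and keep the residuals.
6. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of the source's outgoing and target's incoming residuals.

Choose bins, lags and your cutoff using simulations resembling your organoid, counting connections at fixed precision after each step. Judge recovery against synapses whose target ever fired in the source's bin or the next. With 40–80 ms bins, score firing in the same or next bin. You can also combine corrected, commonly scaled measures, fitting weights at your bin width and testing on separate simulations.

Compare reciprocity and clustering at matched edge density, as same-bin mutual information inflates both.

Support comes from one kind of simulated network, so organoids may differ. You will miss inhibitory and unused synapses, and survivors remain candidates.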